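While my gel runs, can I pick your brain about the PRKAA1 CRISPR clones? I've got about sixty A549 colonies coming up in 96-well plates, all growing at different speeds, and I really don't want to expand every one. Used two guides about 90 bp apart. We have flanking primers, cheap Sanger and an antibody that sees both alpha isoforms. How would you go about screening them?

I'd screen by PCR first. As colonies reach roughly half confluence, split them in batches between a keeper plate and a plate for crude DNA lysis. Run the products on 2% agarose beside parental DNA, looking for the 90 bp deletion and no wild-type band. A549 may carry three or more copies.

Sanger sequence the best dozen, using ICE or DECODR for mixed traces. Look for frameshifts in every allele, since an exact 90 bp deletion stays in frame. If you're short, sequence full-length products too, which often hide indels.

Expand five or six, including slower growers, and keep three after blotting. Alpha1 dominates in A549, so your antibody should show a large drop. A faint remainder could be alpha2, which an alpha1-specific antibody would settle.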